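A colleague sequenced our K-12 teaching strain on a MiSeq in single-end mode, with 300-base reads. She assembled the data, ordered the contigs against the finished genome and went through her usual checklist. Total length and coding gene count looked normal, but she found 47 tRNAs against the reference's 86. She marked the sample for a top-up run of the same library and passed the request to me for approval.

I would hold the top-up, because about half the reference count is plausible for this design. Repeats longer than a read break contigs at any depth, and ordering can drop the short remnants. Tandem tRNA arrays then tend to be absent altogether, as are most tRNAs within rRNA operons. These regions are small enough that total length barely changes.

Her checklist needs a new target. She should run her predictor on the reference, then subtract all tRNAs in rRNA operons and in repetitive arrays of roughly 300 bases or more. Subtracting only duplicate copies would still overshoot. Next she should align the draft to the reference and see whether the missing genes fall at those breaks. If they do, the count gives no reason to resequence. An isolated tRNA missing from unique sequence would need following up.

The usual figure of about 46 applies to 454 reads with Newbler, so she should centre her own window on the median of several trusted MiSeq drafts processed identically. Contig number will tell her more about depth.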